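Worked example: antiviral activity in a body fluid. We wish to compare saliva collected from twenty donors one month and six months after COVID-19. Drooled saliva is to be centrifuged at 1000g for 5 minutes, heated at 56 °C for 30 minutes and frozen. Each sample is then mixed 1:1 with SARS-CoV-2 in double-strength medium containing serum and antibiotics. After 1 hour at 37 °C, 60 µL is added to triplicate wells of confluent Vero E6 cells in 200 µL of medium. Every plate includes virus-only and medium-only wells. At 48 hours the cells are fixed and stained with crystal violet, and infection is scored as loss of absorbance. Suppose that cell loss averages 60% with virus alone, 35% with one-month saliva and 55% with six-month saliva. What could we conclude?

I'll follow the protective activity from the mouth to the plate. The gentle spin removes cells and debris, along with some mucin-bound material, but leaves soluble antibodies and most other proteins. Heating destroys complement and should inactivate any residual donor virus, while IgA and IgG largely survive. I am therefore measuring soluble, fairly heat-stable activity, with the same losses at both visits.

Next, the saliva meets the virus at half strength, with double-strength medium buffering it and offsetting its low salt content. Then 30 µL of saliva ends up in 260 µL, or about 12%, and stays on the cells. It could act on either virus or cells, so protection need not be purely neutralization.

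Crystal violet finally reports whatever remains attached, which makes me ask whether saliva itself strips cells, since there are no saliva-only wells. That would add to cell loss, so it cannot explain the fall from 60% to 35%. To create the difference between visits, six-month saliva would have to cause roughly 20 points more damage than one-month saliva from the same people, processed identically. I see no reason for that. Toxicity common to both visits could hide some protection, but clarified, heated saliva diluted nearly ninefold into serum and antibiotics is unlikely to do much to a confluent Vero layer. Saliva-only wells would be a cheap confirmation, though the comparison doesn't hinge on them.

I would conclude that saliva collected one month after COVID-19 protects cells against the virus in this assay, and that the activity has largely waned by six months. Cell loss is reduced by about 42% relative to virus alone at one month, against about 8% at six months, which may be indistinguishable from none. Declining antibody is a plausible explanation, although this assay doesn't identify the molecules responsible or establish protection in people.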